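A boundary shows that something is enclosed, but does not reveal what made it. Bacterial imaging illustrates the danger. During viral infection, cells incapable of making biofilm matrix can collect into sharply visible masses. Measuring every such mass as biofilm exaggerates it, and a matrix stain or reporter is needed to confirm the result. Any structure recognised by form alone invites the same overcall.

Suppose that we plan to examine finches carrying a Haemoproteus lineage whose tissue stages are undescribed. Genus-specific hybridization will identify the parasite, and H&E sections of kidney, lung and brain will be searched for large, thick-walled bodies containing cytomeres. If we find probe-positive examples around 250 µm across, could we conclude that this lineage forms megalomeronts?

The walled body, like the bacterial mass, would be named for its form. The probe establishes the genus but says nothing about stage. In the related parasite Leucocytozoon, ordinary meronts can crowd a blood vessel and mimic one megalomeront of roughly 300 µm. That is known from very few birds, and for Haemoproteus it is only a suspicion. If it applies, we would announce the wrong stage and overlook blocked vessels.

The enlarged host nucleus that identifies Leucocytozoon megalomeronts cannot help, because those of Haemoproteus lack it. Examine the enclosure itself. Stain adjacent 2 µm sections for smooth muscle actin, with normal vessels as controls, and follow the body through several levels. A vessel should show actin in or around its wall, together with such features as a cellular lining, luminal erythrocytes and branches. No single sign suffices. Report an intravascular cluster if staining and anatomy agree, and leave the stage open if they conflict.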